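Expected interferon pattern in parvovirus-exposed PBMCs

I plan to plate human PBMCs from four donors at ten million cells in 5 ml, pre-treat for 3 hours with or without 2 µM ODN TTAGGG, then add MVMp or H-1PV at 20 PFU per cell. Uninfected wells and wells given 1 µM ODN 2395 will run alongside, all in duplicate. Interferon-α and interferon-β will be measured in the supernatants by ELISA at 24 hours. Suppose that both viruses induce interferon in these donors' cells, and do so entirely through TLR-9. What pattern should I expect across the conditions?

I start with the plasmacytoid dendritic cells, the main source of TLR-9-driven interferon here. At roughly 0.2–0.5% of PBMCs, there should be some tens of thousands per well. They spend three hours taking up the inhibitor, then encounter virions whose DNA can be exposed in endosomes. Sensing does not require productive infection, so poor parvovirus replication in resting blood cells is no obstacle.

I wonder whether these fragile cells remain responsive through the wait. They do decline in culture, but three hours among other PBMCs at two million per ml is mild, and both arms wait equally. Much of their interferon is released within the following 12 hours or so and remains in the supernatant, so later exhaustion would not erase the 24-hour signal.

I also ask whether inhibition lasts. The usual phosphorothioate ODN TTAGGG resists nucleases, and 2 µM is a reasonable working concentration, vastly exceeding the viral genomes in molar terms. Provided it stays in the medium, escape should be small. It can also inhibit other DNA sensors, including cGAS, which would matter when proving the pathway but does not change a prediction that assumes TLR-9 dependence.

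I therefore expect uninfected wells, with or without inhibitor, to sit at or near the detection limit. MVMp and H-1PV should each induce interferon-α and interferon-β, with α probably more abundant, and pretreatment should bring both down to or near background. ODN 2395 should induce a clear response, again mainly α. If it is also combined with the inhibitor, that response should fall, though perhaps incompletely at only a twofold inhibitor excess. Absolute amounts may vary severalfold among the four donors, but the direction should be the same in each.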